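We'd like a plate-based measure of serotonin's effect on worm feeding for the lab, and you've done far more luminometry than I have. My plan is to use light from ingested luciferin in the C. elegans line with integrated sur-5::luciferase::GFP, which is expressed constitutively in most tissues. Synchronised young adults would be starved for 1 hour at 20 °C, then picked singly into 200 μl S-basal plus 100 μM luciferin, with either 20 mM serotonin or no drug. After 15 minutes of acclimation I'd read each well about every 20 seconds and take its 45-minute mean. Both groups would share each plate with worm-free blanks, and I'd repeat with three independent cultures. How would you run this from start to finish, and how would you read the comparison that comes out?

The comparison depends on swallowed luciferin limiting light output. Luciferase also needs ATP and oxygen, so serotonin could affect the signal through metabolism. However, an hour's fast should leave ample ATP, and the intact cuticle restricts luciferin entry. Without food, controls pump slowly, while serotonin can raise pumping severalfold. A metabolic change large enough to rival that is unlikely.

The other concern is that 20 mM serotonin could acidify the medium or darken as it oxidises, altering uptake or absorbing light. S-basal's phosphate buffer and fresh stock should keep both effects small over an hour. The high dose is reasonable because worms take up the drug poorly.

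I'd dissolve serotonin hydrochloride just before use, protect it from light and match the pH of both solutions. Use the same luciferin stock throughout, with no detergent or DMSO. Wash the adults free of bacteria, starve them for the hour, and pick them into a white plate, alternating treatments so that exposure times match. Include blanks for both solutions. Acclimate for 15 minutes in the dark at 20 °C, then read for 45 minutes at that temperature. With 1-second integrations, a 20-second cycle allows only roughly 12 to 16 wells, so use small batches or lengthen the cycle, which will hardly affect the mean. Afterwards, confirm that each well holds one intact worm. Subtract the matching blank, average each trace and calculate the serotonin-to-control ratio for each culture.

I expect the serotonin wells to be clearly brighter, and I'd read that as increased ingestion driven by pharyngeal pumping. The ratio measures relative liquid intake without food, so it needn't equal the fold change in pump rate or predict the effect on worms already eating bacteria. Your plan should work as a measure of that response.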